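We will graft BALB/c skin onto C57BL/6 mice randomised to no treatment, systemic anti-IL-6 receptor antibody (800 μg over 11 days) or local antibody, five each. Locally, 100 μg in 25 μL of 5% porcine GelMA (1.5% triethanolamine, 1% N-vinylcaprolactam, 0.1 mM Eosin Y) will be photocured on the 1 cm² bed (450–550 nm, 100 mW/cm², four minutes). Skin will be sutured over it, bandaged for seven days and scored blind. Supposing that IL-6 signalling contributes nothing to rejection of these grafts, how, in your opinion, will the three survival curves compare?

Let's start with the clock we are racing. BALB/c skin on C57BL/6 is a full MHC mismatch, so we expect rejection at roughly 8 to 14 days. If IL-6 contributes nothing, neither antibody dose moves that clock. That leaves the gel, which only the local group receives.

Could it starve the graft? Spreading 25 μL over 1 cm² gives us about 250 μm, less wherever it runs to the edges or is compressed. The layer is 95% water, so glucose and oxygen cross in roughly one to three minutes. Oxygen supply from the bed will be reduced, but thin mouse skin tolerates several days of hypoxia while living on imbibed fluid. Vessels normally connect around days 2 to 4, and a lasting barrier would prevent that. However, 5% GelMA is soft, cell-adhesive and readily cut by wound proteases. At a rough invasion rate of 100 μm a day, we add two or three days centrally, while the sutured margins can connect sooner. Outright failure would probably need the graft to stay unperfused for about a week, which seems unlikely.

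Could it instead shelter the graft? Slower vessel and lymphatic connection could postpone priming, but donor cells and antigen can leave at the margins, and the gel should be breached by the time effector T cells arrive, around day 6 or 7. Pulling the other way, porcine gelatin and residual initiator may cause mild inflammation, which adds little to surgery and a full mismatch.

So we expect three largely overlapping curves, with medians around 10 to 12 days and the local group perhaps shifted by a day or two, too little to resolve with five mice. A gel-only arm would help us attribute any real difference, but this gel alone is unlikely to produce a large one.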